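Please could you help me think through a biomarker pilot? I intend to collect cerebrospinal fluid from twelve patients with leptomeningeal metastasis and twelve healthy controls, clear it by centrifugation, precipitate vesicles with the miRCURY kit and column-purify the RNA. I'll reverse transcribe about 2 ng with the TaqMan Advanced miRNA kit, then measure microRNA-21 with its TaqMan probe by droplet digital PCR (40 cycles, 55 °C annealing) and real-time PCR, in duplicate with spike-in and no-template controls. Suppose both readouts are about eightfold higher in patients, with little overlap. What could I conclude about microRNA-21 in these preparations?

The TaqMan Advanced chemistry adds a poly(A) tail and an adaptor to the small RNAs, then reverse transcribes and normally preamplifies them with universal primers. Specificity therefore rests on the final assay, and because both of your readouts use that assay, their agreement alone does not prove the target's identity. With only 2 ng of RNA, could something else be mistaken for microRNA-21?

It is very unlikely to explain this result. About 2 ng is within the kit's intended input range, and microRNA-21 is generally an abundant, readily detected microRNA. Low input can encourage primer dimers and stray products, but a hydrolysis probe gives a signal only when it binds a matching sequence within the product and is cleaved. An impostor would have to satisfy both primer and probe recognition, amplify efficiently and be consistently enriched in patients. Inefficient off-target amplification tends to give late real-time signals and dim droplets, which would hardly produce a clean eightfold separation. Forty cycles is standard for droplet PCR, and annealing at 55 °C does not remove the need for probe binding. Your no-template controls cover reagent background, while the spike-in checks for differences in reaction efficiency.

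With those controls behaving normally, you could conclude that microRNA-21 is about eightfold more abundant, for the same RNA input, in the patients' precipitated vesicle preparations than in those from healthy controls. Agreement between the platforms shows that the size of the difference does not depend on the method of quantification. With twelve people per group and little overlap, that is a convincing pilot result, and it justifies testing microRNA-21 as a candidate biomarker in a larger, independent cohort that includes the conditions you would need to distinguish clinically.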